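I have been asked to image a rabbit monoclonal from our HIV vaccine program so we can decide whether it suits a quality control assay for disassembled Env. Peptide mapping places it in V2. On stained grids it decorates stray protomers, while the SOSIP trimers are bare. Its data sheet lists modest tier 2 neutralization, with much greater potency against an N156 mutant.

The usual reading would label this protomer-specific, but that overlooks occluded-open trimers, which expose more V2 while remaining assembled. Better neutralization without the apex-stabilizing N156 glycan points that way. I'll put N156Q into our stabilized construct, keeping N160. Some N156 mutants bind PGT145 poorly and form more non-native particles, so I'll test binding before choosing that column and verify intact trimers by EM before adding Fab. The precedent is only a few macaque antibodies, so I'll image parent and mutant with this Fab before labeling it.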